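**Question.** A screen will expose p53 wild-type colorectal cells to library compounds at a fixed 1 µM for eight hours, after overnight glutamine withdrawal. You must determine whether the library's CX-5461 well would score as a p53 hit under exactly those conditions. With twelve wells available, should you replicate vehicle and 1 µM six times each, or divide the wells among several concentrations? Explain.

**Model answer.** A single preset strength will decide the outcome, and such tests miss responses with higher thresholds. For example, a vector dilution that labels hippocampal neurons can leave Purkinje cells dark although more vector labels them. Similarly, without glutamine, 1 µM CX-5461 can leave pre-rRNA and p53 unchanged where 10 µM shifts both.

This misleads only when a negative is taken to mean that the cells cannot respond. Here, the question is whether this exact exposure scores. If deprivation makes it ineffective, "no hit" is the correct answer, and nothing seen at another concentration could change it. Use six wells each for vehicle and 1 µM, and apply the screen's own hit criterion.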